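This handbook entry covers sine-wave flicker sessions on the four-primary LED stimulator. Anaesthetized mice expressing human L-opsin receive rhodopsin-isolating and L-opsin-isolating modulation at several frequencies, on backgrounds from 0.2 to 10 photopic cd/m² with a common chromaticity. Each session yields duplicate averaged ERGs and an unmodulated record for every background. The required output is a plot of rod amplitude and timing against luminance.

Most people start by plotting the fundamental Fourier amplitude across all backgrounds. Amplitude has no sign, however, and from roughly 2.5 cd/m² rhodopsin modulation can evoke an inverted cone-like signal almost as large as the L-opsin response.

1. Reference phase to the targeted pigment's excitation, because individual LEDs may run in counterphase.
2. Compare duplicates and the unmodulated record, because phase is meaningless near the noise floor.
3. Compare each rhodopsin response with the dimmest one, and subtract the L-opsin phase at the same background and frequency. Differences near 180° across frequencies indicate inversion. One frequency is insufficient, since delay also shifts phase.
4. Build the rod plots from rod-like backgrounds only. Otherwise, reversal masquerades as recovered amplitude and a half-cycle timing change.
5. Present inverted backgrounds separately with their measured phases, since flipping or zeroing them misrepresents the response.
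6. Locate any transition on this instrument, because findings differ among laboratories. Verify calibration too, although a small silencing error would hardly produce so large a signal.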